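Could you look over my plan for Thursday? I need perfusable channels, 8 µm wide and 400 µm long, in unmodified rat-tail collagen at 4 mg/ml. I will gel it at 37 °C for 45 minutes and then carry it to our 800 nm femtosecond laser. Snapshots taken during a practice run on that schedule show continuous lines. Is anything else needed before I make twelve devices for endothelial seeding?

Those lines appear because the laser creates bubbles that spread the collagen. In gel so young, expect them to close when the gas goes. Cast on Wednesday instead, keep the devices hydrated for about 24 hours, and calibrate and write on Thursday. Once the bubbles clear, possibly two hours later, check the lumens by confocal reflectance and perfuse 0.5 µm beads before seeding. The case for a full day is only qualitative, so a shorter wait might serve, but verify that by running those checks on gels of several ages.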